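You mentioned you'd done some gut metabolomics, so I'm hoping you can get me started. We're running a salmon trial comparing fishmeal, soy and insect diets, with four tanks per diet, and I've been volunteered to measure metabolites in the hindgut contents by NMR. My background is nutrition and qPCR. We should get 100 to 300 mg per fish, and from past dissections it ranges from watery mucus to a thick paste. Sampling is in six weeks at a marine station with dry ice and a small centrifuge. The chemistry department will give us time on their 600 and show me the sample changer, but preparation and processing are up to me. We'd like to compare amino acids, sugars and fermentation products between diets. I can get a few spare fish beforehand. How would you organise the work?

I'd freeze the contents at the station, extract them in aqueous buffer back home, and rehearse everything on the spare fish in the next fortnight. Tanks are your replicates, so aim for about six fish per tank, analysed individually, with tank as a random effect.

- Use the pilot to test both mucus and paste. Rerun one extract after a night at room temperature, because digestive enzymes can keep releasing amino acids and sugars in the sample changer.
- Sample at a consistent time after feeding, and don't let anyone fast the fish. Collect the same gut segment into preweighed tubes without scraping the wall, note the consistency and bury them in dry ice. Store at minus 80 °C, along with some of each feed.
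- Weigh, freeze-dry and reweigh, so water content doesn't masquerade as a diet effect. Drying loses ethanol and can lose some volatile acids, so compare wet and dried pilot portions. If losses matter, extract 100 mg wet and measure dry matter on the remainder where possible.
- Homogenise about 15 mg dry material in 750 µL of cold 0.1 M phosphate buffer in D2O at pH 7.4, and spin at 13,000 g for ten minutes. Remove enzymes and mucus with a 3 kDa filter (14,000 g, 30 minutes, 4 °C), prerinsed ten times to remove glycerol. If filters clog in the pilot, use cold methanol extraction for all samples instead.
- Check the pH, since marine gut contents are rich in carbonate, then add DSS to 0.5 mM and load 550 µL. Randomise preparation and run order, with a blank per batch and a pooled sample every ten.
- Ask for 1D NOESY with presaturation at 298 K, 128 scans and a four-second relaxation delay. That suits comparisons, while absolute concentrations need a longer delay or a correction.

If you don't filter, overlay the spectra at 1 to 5 ppm, since even solvent extracts may retain broad, variable background that inflates integrals. If the baselines fan apart, subtract a rolling minimum. The right window for salmon is uncertain, so start at 175 Hz either side and tune it against a few filtered aliquots from each diet.

Fit named metabolites in Chenomx if available, or integrate clean peaks in the free NMRProcFlow, and report per gram of dry matter. Extract the feeds too, because soy sugars such as raffinose and stachyose may simply be passing through undigested.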